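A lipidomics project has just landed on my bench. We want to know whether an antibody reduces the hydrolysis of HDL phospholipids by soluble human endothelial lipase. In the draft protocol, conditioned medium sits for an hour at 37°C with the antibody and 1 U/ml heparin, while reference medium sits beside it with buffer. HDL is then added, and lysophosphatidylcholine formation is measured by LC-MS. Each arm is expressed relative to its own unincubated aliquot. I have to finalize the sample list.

As drafted, this could make a useless antibody look about two-thirds inhibitory. Only the antibody arm contains heparin, which can itself speed the enzyme's inactivation. After an hour I might have a fifth of the starting activity in buffer and just a sixteenth in heparin. The unincubated aliquots won't rescue me, because they correct for starting amounts and this difference builds up afterward.

Above all, I need a heparin arm without antibody, warmed for exactly as long. I'll add antibody without heparin too, completing the four combinations. At each heparin level, inhibition will be 1 − (product formation rate with antibody / rate without antibody).

An hour may leave too little signal above the lysophosphatidylcholine already in HDL. I'll also pull aliquots at 5, 10, 20 and 30 minutes, subtract an HDL-only blank, and stay within linear product formation.

My expected losses rest on sparse evidence, so I won't use them as correction factors. Plotting log activity against time for the two antibody-free arms will show what heparin does to our batch.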